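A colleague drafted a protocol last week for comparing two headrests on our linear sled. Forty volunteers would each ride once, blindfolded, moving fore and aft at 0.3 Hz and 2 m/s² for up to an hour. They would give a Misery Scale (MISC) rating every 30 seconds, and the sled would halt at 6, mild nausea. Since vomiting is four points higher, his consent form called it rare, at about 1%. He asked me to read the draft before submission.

The consent form and the stopping rule do not fit together. MISC puts symptoms in order but says nothing about the time between them. A rider can go from mild nausea to retching or vomiting within half a minute, even after a long steady spell. I recommended these revisions.

1. Decide whether vomiting is tolerable, because everything else follows from that. If it is not, halt at the first rating of 5 or higher, or at 4 if avoidance matters more than data. These are untested precautions and guarantee nothing. In either case, have riders call out changes immediately.

2. If the threshold stays at 6, treat retching or vomiting as expected. Nearly everyone will reach 6 at this intensity. Multiply the number of riders by a single-session risk of roughly 6–25%, which gives about two to ten cases among 40. Write the consent form and arrange cleaning for ten.

3. Never prolong a ride because the trend looks calm. Accumulation models with fast and slow pathways always level off, so they miss sudden surges. Fit MISC = a·t^b to each rider's ratings against time t. A value of b above 1 indicates acceleration, where forecasts are worst, but a smaller value does not show safety.

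4. Use the early symptoms. Final MISC divided by ride time summarises a steady rise, so the headrests can be compared with an earlier stop. Model fits ending at 3 can also indicate susceptibility, whereas those ending at 2 say little.

5. Pilot the rule and keep recording after the sled halts. Count cases per person and per session, and lower the threshold if needed. No cases among ten riders would still allow a risk of about 3/10.

The planning range rests on thin evidence, mostly from young, susceptible men, so he should check it against his own counts.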